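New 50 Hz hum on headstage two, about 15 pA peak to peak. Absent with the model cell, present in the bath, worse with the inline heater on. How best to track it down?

The likeliest cause is the perfusion line carrying mains pickup into the bath, with the heater as a source and possibly a poor bath reference making it worse. The quiet model cell largely clears the headstage and amplifier, but it bypasses both the bath and your reference electrode.

Start with the reference, since that takes two minutes. Swap in a fresh Ag/AgCl pellet or rechlorided wire, make sure it's well submerged, and check its lead and any agar bridge. Look for spilled ACSF or salt crust around the chamber and heater, which can create a second path to ground. Rinse with distilled water and dry thoroughly.

Then put a pipette in the bath, watch the 50 Hz peak on a live spectrum, and change one thing at a time. Switch the heater off, then unplug it from the mains. If unplugging helps further, suspect a ground loop or its power supply. Next, stop the flow and disconnect the inflow and suction lines from the bath in turn. If either removes the hum, add a drip chamber to break the fluid column, shorten the line, or shield it with grounded foil. For the heater, connect its shield to your single ground point, move its cable away from the headstage, and keep the controller outside the cage. Try lifting the bath thermistor out too, as cracked insulation can ground the bath.

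If other headstages are quiet in the same bath, go to channel two's own parts first. Clean and dry the holder, rechloride its wire, and check its ground lead and pressure tubing for moisture. Swap holders between channels to see whether the hum follows.

Should it persist, unplug the lamp, camera and manipulators one by one, beginning with anything recently added or moved, and try a grounded foil screen around the holder. Never disconnect a protective mains earth. A Hum Bug or offline subtraction can handle a small remainder, whereas a notch filter distorts synaptic currents.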